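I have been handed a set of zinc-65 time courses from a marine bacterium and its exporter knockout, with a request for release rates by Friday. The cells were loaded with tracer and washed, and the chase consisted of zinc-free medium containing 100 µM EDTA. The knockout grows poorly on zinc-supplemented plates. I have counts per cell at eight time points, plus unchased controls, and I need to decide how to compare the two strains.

These curves arise as label leaves the cells while the chase limits its return. When the chase is unlabeled zinc near a strain's inhibitory concentration, it can overload cells and slow label loss, which would matter for this sensitive knockout. My chase, however, contains only a chelator in zinc-free medium. It supplies no metal to accumulate or dilute the internal tracer.

I will therefore fit C(t) = C0 × exp(−kt) as usual, check C0 against the measured load, and compare k, k × C0 and the fraction retained alongside the unchased controls.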